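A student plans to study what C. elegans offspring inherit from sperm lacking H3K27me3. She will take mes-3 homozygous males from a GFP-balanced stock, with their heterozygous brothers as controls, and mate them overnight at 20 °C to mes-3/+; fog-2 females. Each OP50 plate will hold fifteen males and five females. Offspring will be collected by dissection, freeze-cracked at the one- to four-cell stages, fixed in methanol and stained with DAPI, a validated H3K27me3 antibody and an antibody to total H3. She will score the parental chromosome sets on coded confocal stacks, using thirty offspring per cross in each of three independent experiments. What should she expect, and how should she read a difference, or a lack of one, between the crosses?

C. elegans sperm retain histones and deliver H3K27me3 to the embryo, so control offspring should show the mark on both parental chromosome sets. MES-3 is required for the complex that deposits it, and offspring of mutant males should therefore have marked oocyte chromosomes beside unmarked sperm chromosomes.

The homozygous fathers did receive MES-3 and marked histones from their own mothers, which could in principle persist into sperm. However, the many divisions that build a germline should dilute both to very low levels. Their heterozygous brothers should not produce a mixture of marked and unmarked sperm, because methylation is laid down in diploid germ cells. Self-fertilization cannot contaminate either cross, since fog-2 females make no sperm.

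After fertilization, the heterozygous mother supplies active enzyme whatever allele the embryo inherits, raising the possibility that the paternal set gains the mark before fixation. Early activity should mainly maintain existing methylation, making substantial recovery by four cells unlikely. The two sets will become harder to distinguish as they mingle, but at the one-cell stage the sperm pronucleus normally lies opposite the polar bodies. Poor antibody access would show in the total H3 channel, and the maternal set provides a positive control within each embryo.

The experiment can proceed as planned. A paternal set that stains for H3 but lacks H3K27me3, specifically in the mutant cross and across all three experiments, would show that the unmarked state is inherited and, where seen at two to four cells, persists through division. It would not establish an effect on transcription or fertility. If both crosses show marked paternal chromosomes, residual sperm methylation and rapid maternal restoration both remain possible, with signal that rises across stages favouring restoration. If even the maternal chromosomes are blank, staining has probably failed and the result says nothing about inheritance.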